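# Fungal conidia on epithelial cells can stain weakly without being taken up

*Aspergillus fumigatus* conidia (spores) on BEAS-2B bronchial epithelial cells score as internalized in a dye-exclusion assay while still outside the cells. Such assays count a particle as internal when a dye added to the medium fails to stain it. Here, the cell wall dye calcofluor white is added to the coculture, host cells are lysed, and conidia are read by flow cytometry with gates set on cell-free conidia.

In serum-containing medium, most cocultured conidia score as dye-negative at three hours, when confocal z-stacks show no uptake. At six to nine hours, most still score as negative, although only a small minority of cell-associated conidia are inside. With or without serum, fluorescence does not separate cleanly into internal and external populations.

The assay therefore makes uptake look far higher than imaging does. Matching the control for time and medium does not prevent this, because the control still lacks the host cells.

One possible reason for the dimness is that epithelial cells arrest germination, leaving less stainable wall carbohydrate. Alternatively, adhesion or partial engulfment may shield conidia from the dye.

Scoring by position is a workable approach that relies on neither explanation. Label all conidia with calcofluor before adding them, so that the dye serves to locate them. Whether this prelabeling affects uptake isn't established. After coculture, fix the cells and label their membranes with fluorescent wheat germ agglutinin; 5 µg/mL for 30 minutes works. Acquire confocal z-stacks through the entire cell volume, because surface conidia can look internal in a single plane. Count conidia as internal only when they lie within the cell boundary in three dimensions. Washing removes many conidia, so report uptake as a percentage of cell-associated conidia rather than of the inoculum.

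To check dye exclusion in your system, run it beside z-stack scoring on parallel cocultures at an early time, such as three hours, prelabeling only the conidia for imaging. A dye-negative fraction well above the imaged internal fraction indicates that dye exclusion overcounts uptake.

Dye exclusion remains reasonable where external particles in coculture stain reliably and results agree with imaging. Whether the problem extends to other dyes, host cells or fungi isn't established, so do not assume that they are exempt. For conidia on epithelial cells, measure uptake by position by default, and do not count calcofluor-negative conidia as internalized on the strength of a cell-free control.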